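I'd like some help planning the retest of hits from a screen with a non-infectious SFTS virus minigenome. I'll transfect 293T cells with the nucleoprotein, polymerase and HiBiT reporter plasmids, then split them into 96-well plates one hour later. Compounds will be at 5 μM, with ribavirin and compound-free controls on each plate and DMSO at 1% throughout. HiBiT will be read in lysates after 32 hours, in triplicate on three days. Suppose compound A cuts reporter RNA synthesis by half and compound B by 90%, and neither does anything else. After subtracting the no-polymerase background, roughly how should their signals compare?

Follow a cell from transfection. After one hour it has bound and begun taking up DNA complexes, but has made essentially no nucleoprotein or polymerase. It is lifted, meets the compound (assuming you dose at plating), and reattaches over the next few hours. Only then does it assemble working ribonucleoproteins, so virtually all polymerase-dependent HiBiT is made under drug, with no earlier stockpile to mask inhibition. The early split may cost some transfection efficiency, but wells drawn from one pool share that loss.

The cell also spends those 32 hours in 1% DMSO, which can slightly slow growth or shift plasmid expression. Control cells experience the same thing, however, so it divides out. To distort the comparison, the solvent would have to nearly erase the signal window or change sensitivity to one compound, and neither is likely in 293T cells at this concentration.

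By lysis, a sensibly seeded cell is still healthy and translating reporter messages roughly in proportion to their abundance. Repeated genome copying could magnify a small effect on each polymerase cycle, but your figures already describe the overall reduction in reporter RNA synthesis. HiBiT detection with excess LgBiT is also linear over several orders of magnitude.

Expect A to give about 50% of the background-subtracted DMSO control and B about 10%, so A's signal should be roughly five times B's. Normalise within each plate, and expect B's value to be proportionally noisier because it lies closer to background.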